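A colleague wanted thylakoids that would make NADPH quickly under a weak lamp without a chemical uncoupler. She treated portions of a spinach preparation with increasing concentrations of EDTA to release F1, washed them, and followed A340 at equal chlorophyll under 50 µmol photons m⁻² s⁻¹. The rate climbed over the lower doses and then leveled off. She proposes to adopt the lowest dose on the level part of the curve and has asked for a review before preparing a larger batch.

Her reading of the curve is sound. A plateau like this can mislead with cyanobacterial membranes, where EDTA removes the phycobilisome antennae along with F1, and the lost light capture hides much of the uncoupling gain in dim light. Her membranes come from spinach, however. Plants have no phycobilisomes, and their chlorophyll-containing antennae are embedded in the membrane. She has no antennae to add back and can finish in the usual way.

1. Divide one fresh preparation among an untreated control, the chosen EDTA dose and the doses on either side. Keep the chlorophyll concentration and incubation time the same, and work in cold, low-salt buffer.

2. Pellet and wash every sample twice, replacing EDTA with 10 mM MgCl₂. Discard the supernatants, which contain the released F1.

3. Measure chlorophyll again, since recovery can differ between tubes.

4. Assay replicates at 5 µg chlorophyll/mL with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Keep the lamp and temperature constant, and include a dark control.

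5. Subtract the dark slope from the initial A340 slope per minute. For a 1 cm path, divide by 6.22 to obtain µmol NADPH per mL per minute, then by 0.005 to express the rate per mg chlorophyll.

6. Assay untreated membranes with 2 mM ADP, with and without an uncoupler such as FCCP. Titrate the uncoupler to find the fully uncoupled rate for this material.

7. Adopt the lowest EDTA dose that reliably approaches that rate. If every dose falls well short, immunoblot for remaining F1 to help distinguish incomplete removal from membrane damage.

The comparison with the chemical uncoupler is the most useful of these routine checks, because it shows whether any proton backpressure remains to be relieved. If the rates agree, she should prepare the larger batch at the dose she proposed.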